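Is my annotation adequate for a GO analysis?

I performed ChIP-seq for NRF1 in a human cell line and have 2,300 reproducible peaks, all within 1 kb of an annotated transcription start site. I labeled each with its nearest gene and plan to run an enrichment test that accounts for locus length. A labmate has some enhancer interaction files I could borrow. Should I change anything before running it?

Distant enhancers can regulate genes beyond their closest neighbor, and catalogs record only some of those connections. When many peaks are distal, you would therefore use known links, with enhancers at their original widths, and give every leftover peak to its nearest gene.

Your peaks, however, are all within 1 kb of a start site. They fall inside the 5 kb promoter window, where that scheme also chooses the nearest gene. Your labmate's files would change no assignments. Keep your annotation and run the length-adjusted test as planned.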